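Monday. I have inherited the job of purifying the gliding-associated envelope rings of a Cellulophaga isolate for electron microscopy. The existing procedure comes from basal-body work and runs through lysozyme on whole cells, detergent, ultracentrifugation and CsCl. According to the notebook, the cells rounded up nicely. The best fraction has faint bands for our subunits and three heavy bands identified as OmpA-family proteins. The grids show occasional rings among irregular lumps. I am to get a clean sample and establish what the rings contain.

A hurried report would list those OmpA proteins as ring components because they band with the rings. More likely they are attached to surviving peptidoglycan fragments, which would follow my target through another gradient too. Rounded cells do not prove complete digestion. I need to expose and concentrate the wall before digesting it.

I will lyse washed cells on ice for 45 minutes in buffer with 1% dodecyl maltoside (DDM), nuclease and protease inhibitors, clarify at 10,000 × g for 25 minutes, and pellet at about 140,000 × g for 40 minutes.

The important step comes next. I will resuspend that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme, and incubate for 15 minutes at 37 °C. Repeating the high-speed spin should leave the freed proteins in the supernatant. Only then will I run CsCl.

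Support for this order is qualitative and limited to one species, so I will try both orders on a split culture and identify the major bands by mass spectrometry.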